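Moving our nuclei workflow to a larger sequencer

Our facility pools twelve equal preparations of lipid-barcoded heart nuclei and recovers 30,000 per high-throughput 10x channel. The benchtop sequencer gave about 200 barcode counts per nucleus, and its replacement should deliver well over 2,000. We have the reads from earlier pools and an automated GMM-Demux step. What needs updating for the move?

Most people would keep the pipeline and welcome the extra reads. That can cost you nuclei, because GMM-Demux and HTODemux may flag progressively more singlets as doublets once past their best depth. Around 100 counts is generally adequate, so reserve larger allocations for noisy preparations, and move assignment to demux_tags (CellBouncer) or deMULTIplex2.

Add a loading-based reference to your reports. At 0.4% per thousand recovered, 30,000 nuclei imply 12% doublets. With twelve equal samples, eleven twelfths of those carry different tags, so calls should sit near 11%.

On the first deep run, compare old and new software on matching barcodes, using all reads and three draws each at 0.1%, 2%, 10% and 50%. Growth beyond 11% points to the caller before the bench work. Your shallow runs cannot settle this, and the limited evidence may not carry over to nuclei.

Also flag unusually low doublet rates and high unassigned rates. The former can occur with hashSolo or a lowered hashedDrops threshold, and the latter with unmodified hashedDrops.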